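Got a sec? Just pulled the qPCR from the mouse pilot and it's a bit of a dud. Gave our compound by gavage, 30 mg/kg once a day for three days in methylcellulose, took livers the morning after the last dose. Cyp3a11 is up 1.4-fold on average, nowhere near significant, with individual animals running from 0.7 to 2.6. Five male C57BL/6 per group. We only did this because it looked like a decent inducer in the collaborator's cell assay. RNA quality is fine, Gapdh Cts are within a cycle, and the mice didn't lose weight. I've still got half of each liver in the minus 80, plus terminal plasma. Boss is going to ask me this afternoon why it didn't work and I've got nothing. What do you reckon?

My best bet is a species difference, assuming your collaborator's cells were human. Mouse and human PXR have quite different ligand preferences: rifampicin is a strong inducer in people but a poor activator of mouse PXR. Ask what cells and concentrations they used before your meeting.

I'd consider these explanations, in this order.

1. The compound doesn't activate mouse PXR. Compare mouse and human reporters or hepatocytes, with PCN and rifampicin as the respective controls. If it's human selective, move to human hepatocytes or PXR-humanised mice.
2. Too little reached the liver. A methylcellulose suspension may absorb poorly, and mice clear many compounds quickly. Measure parent in your plasma and liver by LC-MS and compare with the active concentration in cells, allowing for protein binding. Plenty remaining points back to species. Very little is inconclusive the morning after, so follow with a single-dose PK from 0.5 to 24 hours before changing dose or formulation.
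3. You missed the mRNA peak. With a short-lived compound, the transcript can fade overnight while protein lasts longer. Make microsomes from some frozen liver and run a Cyp3a blot or testosterone 6β-hydroxylation.

The quickest job today is Cyp2b10 on your existing cDNA, since a clear rise would show that compound reached the liver and suggest CAR activation. Your RNA and Gapdh give no reason to blame the qPCR. With five mice and that spread you could miss a small effect, but hardly a strong one.

If you repeat it, add a PCN group at about 50 mg/kg intraperitoneally daily for three days, and collect livers at around 6 and 24 hours after the last dose.

This afternoon, I'd say: "We saw no convincing induction at this dose and time point. The likeliest reasons are a species difference in PXR or insufficient exposure, and we can investigate both with stored samples and one cell experiment before using more mice."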